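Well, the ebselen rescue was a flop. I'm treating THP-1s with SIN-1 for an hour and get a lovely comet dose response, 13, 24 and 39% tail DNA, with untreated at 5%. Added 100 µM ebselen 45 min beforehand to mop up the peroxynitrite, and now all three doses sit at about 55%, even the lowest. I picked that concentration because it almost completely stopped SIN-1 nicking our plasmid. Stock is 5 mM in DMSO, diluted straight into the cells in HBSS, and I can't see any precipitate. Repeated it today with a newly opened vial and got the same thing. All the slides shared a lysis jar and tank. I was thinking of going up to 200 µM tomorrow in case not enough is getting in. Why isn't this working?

The likeliest cause is that the ebselen treatment is itself damaging the cells, so don't go to 200 µM. A flat 55% suggests damage independent of SIN-1, which would hide any rescue. At 100 µM, ebselen depletes thiols and can kill cells, especially in HBSS with no albumin to bind it. A plasmid wouldn't reveal that, since it has no metabolism, membranes or nucleases. You're also adding 2% DMSO, which may contribute, though it is unlikely to explain 55% alone.

Scavengers can damage DNA in some cells and assays yet be harmless in others, so check this in your THP-1s. Tomorrow, leave out SIN-1 and compare HBSS alone, 2% DMSO, and ebselen at 1, 3, 10, 30 and 100 µM for the full 105 minutes. Check viability alongside, and again after a few hours back in medium. Tails with ebselen but not DMSO would settle it.

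Then retry the rescue at the highest harmless concentration, probably 10 µM or below, and check that it still protects your plasmid. Your stock gives 0.2% DMSO at 10 µM, so match that throughout and keep an ebselen-only control.

If ebselen alone is clean, the combination is responsible, and I'd still titrate down. If no tolerated dose protects, try urate at around 100 µM or FeTPPS at around 10 µM, each with its own scavenger-only control. Add a catalase arm too, because SIN-1 can also generate hydrogen peroxide, particularly if your HBSS contains HEPES.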